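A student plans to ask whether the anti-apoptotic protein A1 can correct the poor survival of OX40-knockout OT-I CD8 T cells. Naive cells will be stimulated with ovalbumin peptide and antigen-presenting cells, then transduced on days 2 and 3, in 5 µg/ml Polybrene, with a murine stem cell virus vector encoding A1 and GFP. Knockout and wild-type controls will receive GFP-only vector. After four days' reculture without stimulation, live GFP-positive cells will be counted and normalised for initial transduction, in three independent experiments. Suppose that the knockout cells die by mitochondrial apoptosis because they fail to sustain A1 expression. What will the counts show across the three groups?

OX40 signalling helps activated T cells maintain anti-apoptotic proteins after their first encounter with antigen. A1 is a Bcl-2 family member that binds pro-apoptotic proteins such as Bim and prevents permeabilisation of the mitochondrial outer membrane. On the stated supposition, knockout cells lose this protection and die during reculture, while wild-type cells retain more of it.

The vector expresses A1 from the viral long terminal repeat, which does not need OX40. Knockout cells still activate and divide early on, so they can be transduced on days 2 and 3, before most of the loss occurs. The introduced A1 then replaces the very protein they fail to sustain. Counting GFP-positive cells and normalising for initial transduction prevents differences in gene delivery from appearing as differences in survival, and all groups share the exposure to virus and Polybrene.

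Retroviral A1 may exceed natural levels and could improve survival in wild-type cells too. That would matter if rescue were being used on its own to prove that A1 loss causes the defect. Here the cause is given, and the question is whether supplying A1 corrects it. Extra A1 pushes in the same direction as replacement, and the surviving cells are really alive. It could affect how far the counts rise, but it would not remove the rescue.

**Knockout cells with GFP-only vector will give the lowest live GFP-positive counts. Wild-type cells with GFP-only vector will give substantially higher counts. Knockout cells expressing A1 will recover to around the wild-type level, possibly above it**, with the same pattern expected across the three experiments.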